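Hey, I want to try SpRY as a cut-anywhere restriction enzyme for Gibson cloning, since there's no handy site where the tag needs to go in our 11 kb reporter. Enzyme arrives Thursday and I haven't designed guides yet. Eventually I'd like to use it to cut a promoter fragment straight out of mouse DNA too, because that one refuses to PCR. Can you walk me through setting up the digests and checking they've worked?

SpRY should suit the plasmid well. Order synthetic sgRNAs today, or oligos for transcription if that's quicker. Pick two or three 20-nucleotide spacers, placing the cut three bases in from the PAM-proximal end. Favour a purine at the middle PAM position, and check for near matches elsewhere in the reporter.

- Preincubate SpRY and guide in the supplied buffer for 10 minutes at room temperature, starting at about 50 nM each in 50 µL.
- Add 1 µg of plasmid (about 3 nM) and incubate for an hour at 37 °C.
- Treat with proteinase K for 10 minutes, because Cas9 clings to cut ends.
- Run some on 0.7% agarose beside no-guide and restriction-linearised controls. You want one 11 kb band. Cutting a purified aliquot with a single cutter a few kilobases away confirms the position.
- Purify and assemble using 25 to 40 bp overlaps matching the cut ends. Include a no-insert control and sequence the clones.

I wouldn't use it on mouse DNA directly. A 3 kb promoter is about a millionth of the genome, so you'd see no band. SpRY also gets tied up on non-target DNA, and concentrated genomic DNA, at least when sheared, can stop a digest that the same mass of plasmid would only slow. Cut the promoter from a BAC with two guides, using less DNA if digestion is incomplete, or have it synthesised. If it's GC-rich, first try PCR from the BAC with 1 M betaine.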